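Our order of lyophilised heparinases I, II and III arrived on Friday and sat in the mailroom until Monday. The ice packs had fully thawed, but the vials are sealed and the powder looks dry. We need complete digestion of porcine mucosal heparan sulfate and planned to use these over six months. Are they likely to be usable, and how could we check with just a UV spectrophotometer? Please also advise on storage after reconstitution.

They are probably fine, since sealed, dry enzymes usually tolerate a weekend at room temperature. Freeze them at −20 °C and notify the supplier today.

Test each at 232 nm in a quartz cuvette with about 1 mg/mL substrate, using heparin for I and heparan sulfate for II and III. Follow the supplier's buffer and temperature, including calcium. In 1 mL with a 1 cm path, 10 mIU gives roughly 0.04 to 0.05 absorbance units per minute (one IU is about 600 Sigma units). Then digest your substrate with all three to a plateau and add more enzyme. No further rise supports completion, provided each was active.

Reconstitute cold in the recommended buffer, with 0.1% BSA if compatible downstream. Store single-use aliquots at −80 °C and recheck activity at three months.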